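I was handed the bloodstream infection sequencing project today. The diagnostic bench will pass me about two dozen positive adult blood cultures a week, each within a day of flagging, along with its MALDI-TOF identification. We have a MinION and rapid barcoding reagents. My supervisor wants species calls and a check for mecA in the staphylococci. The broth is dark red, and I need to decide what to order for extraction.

A rushed protocol would treat that red broth as mostly human DNA and strip out the blood cells. But the colour is haemoglobin, and after incubation microbes usually supply around two thirds of the sequence. Even flawless depletion would buy me only about 1.6-fold more microbial data, while the impure DNA it can produce could cost me a flow cell.

So I will order QIAamp BiOstic Bacteremia and feed it 1–1.5 mL of broth as it comes. Its own pelleting, bead beating and inhibitor removal stay, and I will add nothing ahead of them, even a gentle spin.

I also need AMPure XP beads, used at 1.8× whenever A260/230 falls short of 2.2 or A260/280 of 1.8. Whatever fails a second reading stays out. I will pool about twelve samples at 200 ng each by fluorometry and let software drop the human reads.

I am surer that depletion is unnecessary than that it is harmful, since some laboratories make it work. My pilot, with negative controls, will show whether human DNA actually limits our coverage.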